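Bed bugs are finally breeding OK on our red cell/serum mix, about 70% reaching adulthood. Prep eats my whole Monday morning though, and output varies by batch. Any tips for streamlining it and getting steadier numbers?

I'd move most of the work into one big preparation every couple of months. Buy a large lot of pooled serum, or pool several donors, and freeze it in single-feed aliquots, ideally at −80°C. That saves weekly measuring and removes one source of variation. Try each new lot alongside the old before switching.

Red cells burst if simply frozen, so keep them at 4°C in their preservative, divided aseptically into weekly portions, and use them within about three weeks. If you wash them yourself, ask for prewashed cells or test one wash against your usual routine. Prewashed cells keep less well, so check the expiry.

Assemble feeders on Friday and thaw serum in the fridge over the weekend. Monday then means mixing at your current ratio, warming to 37°C and feeding for 20 to 30 minutes. Mix just before loading each feeder, because cells settle.

For steadier numbers, start each jar with a similar number of eggs from one week's laying, and record blood lot, cell age and the proportion engorged. Poor engorgement points to the membrane or temperature, especially for first instars, while good feeding with poor survival points to the blood.

If prep still drags, trial defibrinated rabbit blood, which needs no mixing. Run a few jars for a full generation before moving the colony, since 70% is worth protecting.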